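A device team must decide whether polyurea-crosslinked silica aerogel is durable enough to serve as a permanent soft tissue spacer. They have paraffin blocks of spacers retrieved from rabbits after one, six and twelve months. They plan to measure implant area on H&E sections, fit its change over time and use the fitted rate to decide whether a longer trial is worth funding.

The fitted rate depends on visible area, which equals the area sectioned minus the area lost during slide preparation. This aerogel survives paraffin processing and cutting, but readily leaves silane, poly-L-lysine and Superfrost slides as staining begins. Visible area can therefore reach zero without any resorption, condemning a durable spacer.

To minimize that loss, mount sections on egg albumin-coated glass, which holds the aerogel through H&E and coverslipping. Evidence is sparse, so confirm that the area before dewaxing matches the final area. Fit only verified sections, and never enter a gap as zero.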